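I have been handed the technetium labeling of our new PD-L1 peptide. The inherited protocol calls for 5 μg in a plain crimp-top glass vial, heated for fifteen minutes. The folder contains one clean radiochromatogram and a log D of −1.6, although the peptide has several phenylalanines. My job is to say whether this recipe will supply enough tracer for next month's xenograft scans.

Those phenylalanines worry me despite the log D. The glass could keep over 80%, twice what I might estimate from surface capacity, and the chromatogram would still look perfect. That figure is poorly established, so I'll count the drained vial and calculate decay-corrected activity withdrawn over activity added. I'll compare the present recipe with silanized vials holding 5, 15 and 30 μg. I shouldn't fear modest carrier, since tumor uptake can peak at middling molar activity. I'll find that range by biodistribution and choose a mass within it that recovers reliably.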